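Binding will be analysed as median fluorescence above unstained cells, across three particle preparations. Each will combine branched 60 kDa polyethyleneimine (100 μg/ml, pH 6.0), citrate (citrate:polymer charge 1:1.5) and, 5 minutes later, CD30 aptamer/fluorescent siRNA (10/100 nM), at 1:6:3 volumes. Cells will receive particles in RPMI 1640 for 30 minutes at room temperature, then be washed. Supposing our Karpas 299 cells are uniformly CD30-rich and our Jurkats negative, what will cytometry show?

These particles are assembled electrostatically at pH 6.0 and then meet roughly 150 mM salt at about pH 7.4, so charge screening deserves a moment's thought. To change the result, it would have to separate the fluorescent siRNA from the aptamer, or produce enough large clumps to swamp receptor binding, within 30 minutes. Each RNA is held to the polymer by many contacts at once, and such complexes ordinarily survive physiological salt, which is why polyethyleneimine works for transfection in culture medium. Some citrate may exchange and the particles may grow somewhat, but they will still carry both aptamer and label. The exposure is short, and both cell lines receive the same particles in the same medium, so modest growth is unlikely to create or erase a preference for one line.

We therefore expect the Karpas 299 histogram to shift clearly to the right as a single population, reflecting its uniform CD30, with a median well above that of unstained cells. Jurkat cells should be considerably dimmer, although some ordinary adsorption of a cationic carrier will probably lift them above their own baseline.

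We will gate on intact single cells, subtract each line's unstained median, and compare the lines within each preparation, reporting all three pairs. A consistently higher Karpas 299 value will be read as preferential binding to the CD30-rich cells, mostly at the surface after so brief an incubation at room temperature.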